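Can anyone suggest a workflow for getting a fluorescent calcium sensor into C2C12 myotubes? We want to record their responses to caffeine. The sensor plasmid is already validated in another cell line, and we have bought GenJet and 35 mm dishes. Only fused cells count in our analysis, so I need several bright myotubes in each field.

Best answer: The standard GenJet approach treats freshly trypsinized cells in suspension, but those cells then fuse poorly and express weakly. Work on an adherent myoblast layer at roughly 95% confluence instead.

Leave 200 µL serum-free DMEM on the drained cells. Drop in complexes formed for 15 minutes from 2 µg plasmid, 8 µL GenJet and a further 200 µL serum-free DMEM. Incubate at 37°C for 20 minutes, top up with 2 mL growth medium, and change to differentiation medium 3.5 hours later. The evidence comes from one myosin construct, so check your sensor's brightness in a pilot dish.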